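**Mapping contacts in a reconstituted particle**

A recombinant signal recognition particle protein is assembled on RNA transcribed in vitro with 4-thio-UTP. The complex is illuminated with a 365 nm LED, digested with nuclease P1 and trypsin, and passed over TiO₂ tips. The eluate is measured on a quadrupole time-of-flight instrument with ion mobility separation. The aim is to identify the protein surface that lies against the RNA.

Build the search around two adducts, both lacking H₂S: the nucleotide monophosphate, C9H11N2O8P (+306.0253 Da), and the diphosphate, C9H12N2O11P2 (+385.9916 Da). P1's cleavage rule predicts only the first, but the second can be the most frequent after this preparation. Assembling the complex in a tube or changing the analyser gives no reason to exclude it, and dinucleotide masses cannot substitute for it.

Pilot a wider list containing dinucleotides and variants with extra HPO₃ or retained H₂S, then discard additions without convincing matches. Use cleavable adducts, unrestricted attachment residues and two or more missed cleavages. Select the fragment remnants that yield most matches at a 1% false discovery rate.

Leave protein phosphorylation out, but remember that a phosphopeptide bearing the monophosphate weighs the same as the diphosphate assignment. Seek fragments showing that serine, threonine and tyrosine are unphosphorylated. Survival after lambda phosphatase also supports a phosphate on the nucleotide. A spiked phosphopeptide, searched separately, can verify that the enzyme worked.

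The diphosphate's dominance is not established across systems, so determine its share in the sample at hand.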